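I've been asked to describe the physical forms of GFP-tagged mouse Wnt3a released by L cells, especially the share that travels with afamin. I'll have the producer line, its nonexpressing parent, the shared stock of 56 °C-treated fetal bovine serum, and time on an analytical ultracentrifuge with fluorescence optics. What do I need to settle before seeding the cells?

The usual approach would be to use the shared serum and report the resulting distribution as typical of Wnt3a, but that builds the serum's history into my answer. Preheating at 56 °C lowers the afamin-bound share and slightly raises the high-molecular-weight share. Since the carrier complex is my main interest, I need unheated serum, or else purified human afamin titrated into the cultures.

I'll grow both lines in FluoroBrite DMEM with 8% unheated serum. The medium goes into the centrifuge without detergent or concentration, at 42,000 rpm and 20 °C. After fitting c(s) and correcting to water at 20 °C with measured viscosity and density, I'll integrate the peak near 7.0 S and the material from about 9.6 S upward. The parent line will keep me from calling the background near 4.2 S a monomer.

I should anticipate something like one third complex and one half assemblies. That much large material is normal, and it can signal. I'll report both forms as fractions of the total and state the serum treatment beside them.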